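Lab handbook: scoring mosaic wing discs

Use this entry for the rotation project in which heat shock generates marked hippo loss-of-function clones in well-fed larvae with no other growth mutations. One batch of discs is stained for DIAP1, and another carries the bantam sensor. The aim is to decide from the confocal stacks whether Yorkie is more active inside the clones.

1. Check what was perturbed. Altering TOR can uncouple the usual markers from Yorkie-driven transcription. These clones disrupt Hippo signaling directly, so ordinary scoring applies.
2. Outline each clone and adjacent normal tissue in the same plane, because both signals vary across the disc.
3. Divide clone intensity by neighboring intensity and average within each disc, since clones sharing a disc are not independent.
4. Score higher DIAP1 with a dimmer sensor as increased Yorkie activity. Losing Hippo frees Yorkie to induce both targets, and bantam represses the sensor.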